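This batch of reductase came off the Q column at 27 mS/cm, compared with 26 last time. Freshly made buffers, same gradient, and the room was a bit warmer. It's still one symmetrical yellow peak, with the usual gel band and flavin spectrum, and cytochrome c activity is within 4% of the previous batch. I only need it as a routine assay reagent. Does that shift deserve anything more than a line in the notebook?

No, a line in the notebook is enough. A shift of 1 mS/cm is ordinary variation between runs with freshly made buffers. Conductivity also rises by about 2% per degree, so a room two degrees warmer could explain all of it if the reading isn't temperature compensated.

The peak shape, gel, flavin spectrum and activity are what matter for an assay reagent, and they all match, with 4% well within normal assay scatter.

You could write: "Eluted at 27 mS/cm (previously 26), fresh buffers, warmer room. Gel and spectrum as usual, cytochrome c activity within 4% of last batch." Then aliquot it, freeze it and use it as normal.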